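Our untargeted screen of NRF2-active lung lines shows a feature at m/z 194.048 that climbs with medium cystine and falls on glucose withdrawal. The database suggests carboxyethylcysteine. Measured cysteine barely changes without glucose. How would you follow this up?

My best bet is 1DC, 3GC or both, the stable thioethers that cysteine forms with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate, respectively. Glucose withdrawal depletes these partners, which would explain why the feature falls while cysteine barely moves. The mass (194.0482) cannot distinguish them from S-linked or N-linked carboxyethylcysteine or N-lactoylcysteine, so I would start with standards.

- React 2.5 mM cysteine separately with each triose phosphate at 1 mM for an hour at 37 °C. Quench with ten volumes of 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate, pH 7.
- Compare MS/MS at roughly 10, 20 and 40 eV with these and authentic carboxyethylcysteine, then co-inject them, ideally on both HILIC and reversed phase. 1DC elutes slightly before 3GC on alkaline ZIC-pHILIC. If the isomers remain unresolved, you may need purification and NMR.
- Check the existing data for a sulfur-34 peak at about 4%, and for a larger coeluting ion that could produce this feature by in-source fragmentation.
- Label parallel cultures with uniformly 13C-labelled glucose or cystine for about 6 and 24 hours, using dialysed serum and no added pyruvate. M+3 from each would support two separate three-carbon halves.
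- Extract with and without about 10 mM NEM at near-neutral pH. Loss of the feature and a new peak at 319.096 indicate a free thiol, favouring an N-linked compound. Thioethers should not shift. If your screen already used NEM, a free thiol is unlikely.

Next, measure triose phosphates during glucose withdrawal, keeping it to a few hours because cells with high SLC7A11 can die quickly without glucose. In glucose-fed cells, 1 mM pyruvate should lower 1DC and 3GC by trapping cysteine as a thiazolidine (192.033, extracted without NEM). Cysteine–NEM may not fall, because NEM pulls that bound cysteine back out.

If neither conjugate matches, try restoring the signal in glucose-free cells with 1 mM pyruvate or 10 mM lactate. These two interconvert, so also incubate cysteine separately with pyruvate, lactate and methylglyoxal, with and without lysate. If it proves to be N-lactoylcysteine, CNDP2 is the first enzyme I would test.

Before investing in the biology, spike labelled cysteine into the extraction solvent, since labelled product would reveal formation during workup, and run cell-free medium alongside. If the compound is made in cells, inhibiting cystine uptake with 0.5 µM erastin and knocking down NRF2 will test the link to your phenotype.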